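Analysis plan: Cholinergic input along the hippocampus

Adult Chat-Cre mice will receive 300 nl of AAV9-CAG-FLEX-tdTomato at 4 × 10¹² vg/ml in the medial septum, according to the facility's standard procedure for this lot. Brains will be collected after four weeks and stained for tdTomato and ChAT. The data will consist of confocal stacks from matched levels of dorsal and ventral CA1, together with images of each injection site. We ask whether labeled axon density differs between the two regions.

The usual first choice is to keep the standard dose and compare regions within each mouse, and we will do so. A reduced dose would be warranted for tracing from the ventrolateral medulla, where AAV has been linked to sudden toxicity two to three weeks after surgery. Although our mouse line, vector and timeline resemble those experiments, our injection is in the medial septum of the forebrain. That concern therefore does not call for extra dilution, and routine welfare monitoring will apply.

An observer who has not seen the hippocampal images will confirm that expression is centered on ChAT-positive septal neurons. Missed injections will be excluded, and every exclusion or early loss will be reported. Cre-negative controls will be checked for leaky expression.

We will acquire stacks with fixed settings, apply one segmentation rule and calculate labeled axon length per tissue volume. Sections will be averaged to give one dorsal and one ventral value per mouse. We will report the mean paired difference with its 95% confidence interval, treating the animal as the unit of analysis.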